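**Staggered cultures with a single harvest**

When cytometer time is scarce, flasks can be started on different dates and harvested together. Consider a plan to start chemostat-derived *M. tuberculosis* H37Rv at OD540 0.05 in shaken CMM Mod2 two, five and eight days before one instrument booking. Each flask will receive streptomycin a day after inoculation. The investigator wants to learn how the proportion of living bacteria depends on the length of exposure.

A shared harvest does not give the flasks a shared baseline. Young untreated cultures of this kind read about 90–95% calcein-only after staining with calcein violet-AM and Sytox green and then fixation. Past roughly four days, that proportion declines, largely because cells acquire both signals. Exposure time is thus confounded with age, and every start date needs its own untreated flask.

At harvest, incubate all samples with both dyes for 1 hour at 37°C in darkness. Pellet them, fix for 30 minutes in HBSS containing 4% formaldehyde, and observe locally validated inactivation rules. Include single-stained controls. Establish the calcein threshold on unstained cells, the live gate's Sytox edge on the stained two-day untreated culture, and the dead gate on stained heat-killed cells.

The two-day control anchors the whole session. Neither the envelope nor fixation justifies a value far below 90%, which calls for examining gates, culture age, dye freshness and clumping. With that control in range, compare each treated flask with its untreated twin, and plate both, because calcein-positive cells can fail to form colonies after treatment.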